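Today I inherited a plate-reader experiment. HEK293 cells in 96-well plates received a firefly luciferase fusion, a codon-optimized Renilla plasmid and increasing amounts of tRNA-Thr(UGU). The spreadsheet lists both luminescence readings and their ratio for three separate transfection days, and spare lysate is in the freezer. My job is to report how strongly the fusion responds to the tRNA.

What catches my eye is that Renilla is translated in the very cells whose tRNA supply we changed. Optimization does not make it neutral. This tRNA can raise optimized GFP in HEK293 cells despite a near absence of matching codons, and a luminometer ratio would cancel a shared increase just as a blot ratio would. I do not know whether this Renilla responds, and its codon table cannot settle that.

I will measure total protein in the spare lysates with an assay compatible with the lysis buffer. For each luciferase separately, I will calculate fold change as light per microgram at a given dose divided by light per microgram without added tRNA. I will then average the three days, because protein content does not account for delivery.

I also need a plate with Renilla and the tRNA series but no fusion. If Renilla is flat with and without the fusion, the existing ratios are usable. If it doubles, they show only half the fusion's fold change, and I will report two separate curves.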